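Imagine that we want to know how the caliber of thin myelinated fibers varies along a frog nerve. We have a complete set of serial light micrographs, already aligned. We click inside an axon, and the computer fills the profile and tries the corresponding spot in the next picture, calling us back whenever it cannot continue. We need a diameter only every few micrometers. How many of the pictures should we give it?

You might say just the ones we want to measure. But our workload is the number of steps multiplied by the chance of failure at each, and removing pictures changes both.

Take small axons in rat cutaneous nerve, rigidly aligned at 2.6 pixels/µm. Double the step from 0.8 µm, and you finish with about a third more corrections despite having half the pictures. Triple it, and you have nearly half more. In all likelihood, the profile has drifted or altered its outline, and the starting spot falls outside it.

For our frog, that is a tendency to expect and keep an eye on. So measure the inner areas on one section, without myelin, and turn them into diameters: two times the square root of area over pi. Fibers below roughly 4 µm are the vulnerable ones. If lengthy photography still lay ahead, we would first compare single, double and triple steps on the same axons over about 25 µm, counting stops, swaps and total hours. Here the pictures are in hand and the fibers are thin, so we give the computer every one.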